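A germinated bottle gourd seed spends a day soaking in bacteria that carry gene-silencing instructions. At modest bacterial density, most such seeds become silenced seedlings. At the higher density used for leaves, only about a quarter do, possibly because overload triggers stress or defences. Strengthening the agent that starts a process can weaken the response that completes it.

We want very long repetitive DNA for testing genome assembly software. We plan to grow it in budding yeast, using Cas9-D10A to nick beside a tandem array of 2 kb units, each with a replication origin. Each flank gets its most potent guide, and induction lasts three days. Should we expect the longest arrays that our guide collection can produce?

The nicks, like the bacteria, only start things off. The cell must finish the job, here through DNA repair that adds repeats, perhaps by restarting broken replication forks out of register. With both nicks at their strongest, the arrays will probably be shorter than they could be, leaving the software an easier test than intended. Simultaneous breaks may hamper repair, although the resemblance to seeds establishes no mechanism.

Diluting everything, as with the soak, is not the indicated fix. What works in the few yeast arrays examined is inequality: two strong nicks can be less than additive or fail, while a barely active guide can multiply a strong one's effect. Measure solo rates at the real flanks. Combine the best guide with an opposite one of a third to half its rate, and also with a weak one. Take the fastest-growing array forward and confirm its tandem structure with long reads.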